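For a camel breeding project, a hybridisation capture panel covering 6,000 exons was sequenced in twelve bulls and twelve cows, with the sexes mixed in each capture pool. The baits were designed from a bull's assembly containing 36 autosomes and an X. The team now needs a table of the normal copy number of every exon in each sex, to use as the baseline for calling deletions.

Depth at a captured exon is approximately library size × bait efficiency × copy number. Dividing by the animal's median autosomal target depth removes library size. Dividing the cows' mean by the bulls' mean then cancels bait efficiency, leaving R, the female:male copy ratio.

An X-specific exon thus gives R = 2, and an autosomal or pseudoautosomal exon gives 1. A third value, 0, is possible because the reference bull had a Y. Although none is listed, stretches of it, even megabases long, may have been joined to the X or an autosome. A baseline built from coordinates would call those exons deleted in every healthy cow.

Calculate R for all targets, including those with no female reads, and plot it by position, since a chromosome average buries local blocks. Stray X or repeat reads add female depth, so flag runs below about 0.3. Check that every bull has coverage, then confirm that PCR gives a specific product only in bulls. Enter confirmed exons as Y-linked, with zero copies expected in cows.

Baits can also capture a similar X copy, so true Y can exceed 0.3. Leave intermediate exons unassigned. That threshold comes from genome-wide data, so check it on your panel against known Y targets, if there are any.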